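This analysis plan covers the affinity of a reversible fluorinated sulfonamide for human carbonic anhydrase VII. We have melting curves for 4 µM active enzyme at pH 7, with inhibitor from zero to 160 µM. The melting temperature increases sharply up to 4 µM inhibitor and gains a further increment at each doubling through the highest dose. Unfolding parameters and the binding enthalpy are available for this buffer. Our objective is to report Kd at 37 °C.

Such curves arise because ligand stabilizes the folded enzyme. The steep portion reflects filling of the sites, and the later rise reflects accumulating free ligand, as equilibrium theory predicts.

Some picomolar binders instead stop raising Tm at one equivalent, possibly because they dissociate too slowly. Fitting that plateau overstates Kd and calls for anchoring at the first saturated point. Here Tm is still climbing at forty equivalents, so we will fit every concentration in the ordinary way.

The model, in molar units and kelvin, will be

Lt = (Ku − 1)[Kd(Tm) + Pt/(2Ku)],

where Lt and Pt are total inhibitor and enzyme, Ku = exp(−ΔGu/RTm), and ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)].

Inhibitor-free wells will supply T₀. We will hold the unfolding parameters ΔHu and ΔCp and the binding enthalpy ΔHb constant, and estimate Kd(Tr) through Kd(Tm) = Kd(Tr) exp[(ΔHb/R)(1/Tm − 1/Tr)], with Tr = 310.15 K. After inspecting residuals, we will report that value with roughly twofold uncertainty.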